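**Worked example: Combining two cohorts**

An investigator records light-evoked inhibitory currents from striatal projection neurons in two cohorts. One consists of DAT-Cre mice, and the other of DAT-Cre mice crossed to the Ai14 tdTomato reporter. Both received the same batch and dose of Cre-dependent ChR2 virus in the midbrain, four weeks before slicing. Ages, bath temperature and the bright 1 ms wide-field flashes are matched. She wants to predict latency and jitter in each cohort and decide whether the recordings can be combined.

A hasty prediction would assign longer latencies to the second cohort merely because it carries a reporter. Such a delay can arise when the reporter allele supplies ChR2 itself, as Ai32 does, presumably because expression is lower than with a virus. Even then, strong flashes tend to shift the mean without detectably increasing jitter.

Ai14 supplies only a red fluorescent protein. Every animal here gets its ChR2 from the same virus, at the same dose and with the same expression time. There is no difference in delivery route to produce an offset, so the ordinary prediction stands: latency should be similar in the two cohorts, and jitter should be similarly low.

The investigator should measure the interval from flash onset to current onset in each sweep, then calculate each cell's mean and standard deviation. She should inspect the sweeps for drift and plot both measures by cohort as a routine check. If nothing unexpected appears, she can pool the recordings, including their latencies, with no correction.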